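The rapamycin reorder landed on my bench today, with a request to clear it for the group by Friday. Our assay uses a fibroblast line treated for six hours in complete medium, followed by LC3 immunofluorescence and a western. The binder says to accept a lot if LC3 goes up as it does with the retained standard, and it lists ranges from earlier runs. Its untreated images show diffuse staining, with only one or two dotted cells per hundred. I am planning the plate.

Is an increase the right thing to ask for? I know it can mislead when cells already run autophagy hard, as in renal carcinoma lines where a third or more are punctate at rest. An inhibitor can then empty the existing pool faster than it refills. But my fibroblasts have only one or two dotted cells per hundred, and the standard is already known to raise LC3 in this assay. That concern doesn't apply, so I'll follow the binder.

I'll seed everything at the same subconfluent density and use one bottle of medium, so that crowding or nutrient depletion doesn't lift the baseline. The plate will carry vehicle, the retained standard and the reorder at the usual dose for six hours. Each gets a matching chloroquine well for the normal flux control, and I'll look over cell health before harvesting.

After methanol fixation, I'll count at least 200 cells per condition with the labels covered, calling a cell positive if it has more than 20 puncta. On the western I'll normalise LC3-II to actin and phospho-S6 to total S6. I'll read phosphorylation from the wells without chloroquine, since it can bring some of that signal back.

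The reorder passes if the positive fraction and LC3-II both exceed vehicle, both sit within the binder's ranges, and phospho-S6 disappears. I also expect drug plus chloroquine to give a heavier band than chloroquine alone, which would show that the extra LC3-II reflects more formation.

If the standard works and the reorder leaves LC3 flat, I'll quarantine the vial and retest it. If the standard fails, or chloroquine alone builds up nothing, I'll repeat the plate without judging the vial. Friday's note will state whether the lot is active at our working dose. Nobody has asked for potency, which would need a phospho-S6 dilution series.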